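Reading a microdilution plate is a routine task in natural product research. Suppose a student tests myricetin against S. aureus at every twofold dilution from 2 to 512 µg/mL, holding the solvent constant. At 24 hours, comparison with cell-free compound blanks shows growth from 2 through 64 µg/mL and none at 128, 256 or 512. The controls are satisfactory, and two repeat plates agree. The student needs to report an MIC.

The MIC is 128 µg/mL, the lowest concentration that reproducibly prevents growth.

Flavonol results need more care when only a high dose has been tested, or when turbid wells appear above clear ones. Some of these compounds inhibit within a narrow band and let growth return at two to four times the MIC. Here the whole series was read, and every well from 128 upward remained free of growth. The conventional reading therefore stands.

To document it, the student confirms growth in the solvent control and its absence in uninoculated medium, lists the blank-corrected result at each dilution, and identifies the first concentration without growth. The report gives that value with the strain, medium, solvent and incubation time. No additional growth curves are required. A claim of killing would need viable counts, since a clear well can contain living cells.

This value belongs to this compound and strain. Flavonol results are inconsistent between laboratories, so readers should verify their own combinations with a complete twofold series.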